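Dear student,

The clear ring around a meropenem disk can be spotless after 20 hours and dotted with bacterial colonies after 40. Some survivors of the antibiotic simply take longer to become visible, and a microbiologist who discards the plate at the ordinary overnight reading never learns of them.

Enzymologists can be caught too. They dilute an inhibited enzyme, see activity return, and call the inhibitor reversible. Yet some compounds that let go after one hour hold fast after twelve, probably because the permanent bond forms long after binding.

Both have given slow cases only the time that quick ones need. Now to your project.

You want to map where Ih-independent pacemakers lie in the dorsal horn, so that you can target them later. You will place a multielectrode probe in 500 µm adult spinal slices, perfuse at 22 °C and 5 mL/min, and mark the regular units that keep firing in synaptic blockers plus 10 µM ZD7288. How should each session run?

You too will be defining a class by something that fails to happen. Continued firing is your spotless ring, and drug exposure is your incubation. Borrow the 10–20 minutes used in thin, warm slices, and your map will include neurons that need Ih but haven't yet lost enough of it. The delay has its own explanation here, probably involving slow entry into deep tissue.

Nearly complete block can take 70–90 minutes in your preparation. So record ten minutes of baseline, give the synaptic blockers 30, and then add ZD7288 for 90, judging each unit on the last five. The evidence for that timing is slim. Before mapping, try to follow Ih itself under voltage clamp in a few neurons at your probe's depth, with the same temperature and flow, and let the time at which the current has all but vanished fix your exposure.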